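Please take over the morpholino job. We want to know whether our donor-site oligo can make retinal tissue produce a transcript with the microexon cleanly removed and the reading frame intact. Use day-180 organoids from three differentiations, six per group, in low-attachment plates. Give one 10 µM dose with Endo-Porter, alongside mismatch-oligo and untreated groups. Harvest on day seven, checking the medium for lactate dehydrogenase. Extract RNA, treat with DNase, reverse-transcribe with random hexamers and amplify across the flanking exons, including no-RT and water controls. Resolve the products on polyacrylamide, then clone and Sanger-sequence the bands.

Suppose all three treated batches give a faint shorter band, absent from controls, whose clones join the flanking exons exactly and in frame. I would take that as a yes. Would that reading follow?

What we are asking is whether the oligo can produce a particular transcript at all, so we need to see whether anything else could create that band. Blocking a donor site can cause intron retention or activate a nearby cryptic donor, and with a microexon, those small size differences can be hard to read on a gel. Sequencing settles this for our product, because an exact, in-frame junction between the flanking exons excludes leftover bases. Other products could coexist without undoing that finding.

Could the band be a technical artefact? Heteroduplexes migrate oddly on polyacrylamide, but they would not explain clones consistently lacking exactly the microexon. Genomic DNA would contain the introns, and we have DNase treatment and no-RT controls. Template switching or stray amplicon would be unlikely to give the precise splice junction in all three treated batches while sparing the controls.

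Natural skipping is a more serious alternative, since microexon inclusion often varies with cell type and maturity. However, untreated and mismatch organoids from the same differentiations lack the band. Toxicity might shift the cell mixture or disturb splicing, but the mismatch group tests for general oligo effects, and lactate dehydrogenase offers a rough check on injury. Exact removal of the targeted exon is also just what we would predict from blocking its donor.

That leaves the faintness. A single dose may reach only the outer cells of a mature organoid, and PCR can favour shorter products, so intensity tells us little about the true fraction skipped. This would matter if we claimed efficient skipping, activity in a particular cell type or functional protein. Our question requires none of those things.

I would accept the reading and go ahead as planned. With that result across three differentiations, the risk of a misleading positive is low, and I would be quite confident that the oligo can make retinal organoid tissue produce some transcript with the microexon cleanly removed and the frame intact.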